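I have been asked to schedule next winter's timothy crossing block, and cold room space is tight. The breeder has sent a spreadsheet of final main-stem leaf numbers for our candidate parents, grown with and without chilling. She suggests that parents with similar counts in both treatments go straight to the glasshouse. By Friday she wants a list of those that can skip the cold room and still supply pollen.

I cannot draw up that list from these counts. Timothy often keeps the same leaf number even when it needs cold to head, so I could end up with parents that shed no pollen. Those entries stay undetermined.

I will compare chilled and unchilled plants under 16 h days for about 100 days, recording heading dates, non-heading plants, and whether tillers are vegetative, merely elongating or generative. Only parents that head equally quickly and fully unchilled can skip the cold. Heading at 20 h would not qualify them for a 16 h glasshouse, because such long days can replace chilling in northern types.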